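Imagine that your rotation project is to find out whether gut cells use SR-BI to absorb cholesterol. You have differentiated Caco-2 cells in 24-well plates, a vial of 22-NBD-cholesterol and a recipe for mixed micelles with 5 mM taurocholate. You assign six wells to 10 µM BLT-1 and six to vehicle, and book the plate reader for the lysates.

What will you see? Probably two bars of equal height. With sixty wells, you'd get the same bars with smaller standard errors. Yet swap in 21-methylpyrenyl-cholesterol, and you should lose over 60% of the signal. Your probe decided the answer.

So spend your first plate comparing probes. Feed each at 5 µM for three hours, in lipids with 2 or 5 mM taurocholate. Micelles should boost pyrene more than tenfold and NBD only modestly. Wash with 2 mM taurocholate, lyse in 0.5% SDS, and use lysate standards, reading pyrene at 330/400 nm and NBD at 470/530.

Now add BLT-1. If pyrene alone drops, that supports specificity. If both drop, try cells without SR-BI. If neither moves, check drug and receptor. Only then calculate replicates, from the probe that responds.

Is NBD your passive control, then? It has to earn that job. High-dose ezetimibe can reduce its uptake in Caco-2 cells, and so can deleting SR-BI in mouse macrophages. Evidence is slim and labs differ, so test carriers, ezetimibe and SR-BI or NPC1L1 knockdown yourself.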